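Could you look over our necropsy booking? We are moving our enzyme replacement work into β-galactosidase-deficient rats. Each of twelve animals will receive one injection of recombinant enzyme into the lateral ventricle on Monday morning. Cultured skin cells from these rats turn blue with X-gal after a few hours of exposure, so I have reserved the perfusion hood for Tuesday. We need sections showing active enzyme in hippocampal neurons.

Move the main collection to Wednesday, a full 48 hours after dosing, and keep some rats for Thursday or Friday. Cultured cells are bathed in enzyme, whereas neurons must wait for it to cross tissue. In mice, staining lies mainly around vessels during the first day and appears in hippocampal neurons at about two days. Tuesday's sections could therefore make successful delivery look like failure. The mouse evidence is thin, so treat this as a pilot for rats. If only vessels stain, collect later before changing the dose.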